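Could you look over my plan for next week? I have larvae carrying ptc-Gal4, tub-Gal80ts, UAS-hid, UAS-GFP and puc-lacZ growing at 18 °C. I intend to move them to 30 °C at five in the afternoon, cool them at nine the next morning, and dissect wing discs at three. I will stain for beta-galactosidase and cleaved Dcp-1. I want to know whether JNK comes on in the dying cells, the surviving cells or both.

Cut the time at 30 °C to 6 h, keep your 6 h recovery at 18 °C, and dissect 12 h after the first shift. Your 16 h induction will carry many cells far into apoptosis, where puc-lacZ is depleted, probably by the death process itself. It could then look as though only survivors respond. Accept less killing so that you can see the reporter in dying cells. The recovery matters too, because the reporter appears hours after caspases become active.

Fix a second batch right at the end of the pulse, and put larvae lacking hid through identical shifts. Score GFP and Dcp-1 separately, since some cells survive hid expression. A labeled survivor inside the GFP stripe may be responding to its own Hid, so it does not prove signaling from dying neighbors.

These times rest on limited qualitative imaging, so let your staining guide you. If caspase is active but the reporter is at baseline, lengthen recovery first. If death is extensive and only survivors are labeled, shorten the pulse.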